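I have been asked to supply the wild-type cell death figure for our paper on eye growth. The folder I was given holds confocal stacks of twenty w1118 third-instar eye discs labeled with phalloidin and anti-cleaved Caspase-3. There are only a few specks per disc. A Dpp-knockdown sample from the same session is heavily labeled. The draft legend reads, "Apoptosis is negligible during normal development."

What catches my eye is that the only convincing signal comes from tissue we forced to die. This antibody can perform well there and still leave normal apoptosis unseen. I therefore have evidence that the staining worked, but none that it is sensitive enough for this legend.

I need fresh w1118 siblings split between two tubes, as both antibodies are rabbit. One tube gets Caspase-3, and the other gets Cell Signaling's cleaved Dcp-1 (Asp216), initially at 1:200. Using phalloidin as my landmark, I will search just ahead of the furrow for a band of apoptotic progenitors. I must not count on finding it. Experience with Dcp-1 is inconsistent between labs, and nobody knows why.

On each maximum projection, I will outline the anterior eye field and calculate the share of its pixels that are Dcp-1-positive, with one threshold and identical imaging settings throughout. Real apoptotic signal should nearly vanish when I knock down *reaper*, *hid* and *grim* together using *optix*-GAL4.

Two nearly empty stains would still not prove absence. The legend would then say that both markers detected little apoptosis under our conditions.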